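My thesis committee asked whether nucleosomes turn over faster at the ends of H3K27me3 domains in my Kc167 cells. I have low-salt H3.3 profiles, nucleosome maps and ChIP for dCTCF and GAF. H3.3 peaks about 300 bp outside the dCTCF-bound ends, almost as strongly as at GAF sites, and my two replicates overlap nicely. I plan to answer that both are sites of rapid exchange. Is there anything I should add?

I would change the answer for dCTCF. Those similar peaks probably conceal opposite behaviors. GAF sites have both high H3.3 and high incorporation of newly made histones, whereas dCTCF-bound domain ends have high H3.3 and less incorporation than the chromatin beside them. Slowly replaced nucleosomes that favor H3.3 could explain this, though that idea is untested. Your replicates establish only that the enrichment is reproducible.

For now, tell the committee: "H3.3 is enriched at dCTCF-bound boundaries, where existing labeling data indicate locally lower turnover."

To settle it, run CATCH-IT metabolic labeling in Kc167 cells. Make separate averages for consistently oriented ends with dCTCF within 1 kb, dCTCF sites elsewhere, and GAF sites. In each, compare labeling at the H3.3 summit with labeling on either side. Expect a dip in the first group, no such mismatch in the second, and a rise in the third, your positive control. Then use your nucleosome maps to check whether depletion explains the dip.

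The experiment is worthwhile because the supporting profiles are averages from just one line, with no settled effect size.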